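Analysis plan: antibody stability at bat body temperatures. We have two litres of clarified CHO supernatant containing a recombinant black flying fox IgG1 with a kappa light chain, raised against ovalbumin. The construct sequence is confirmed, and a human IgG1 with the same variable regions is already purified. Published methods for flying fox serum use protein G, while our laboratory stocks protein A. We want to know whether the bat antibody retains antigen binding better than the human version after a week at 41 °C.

Published resin preferences for bats usually come from passing whole serum over a column, so they describe a mixture of antibodies. Our culture makes one subclass, and black flying fox IgG1 binds both resins despite the serum preference for protein G. Subclass mixture is a plausible but untested explanation.

We will therefore start with protein A. It typically allows milder elution, which matters when stability is the outcome.

1. Load below capacity and wash with 25 mM Tris, 25 mM NaCl, pH 7.4.
2. Elute with 100 mM sodium acetate, 150 mM NaCl, pH 3.0, neutralise promptly and exchange into PBS.
3. Compare heavy chain in the load, flow-through and eluate, since equal yield on the two resins is not established. Switch to protein G only if substantial intact antibody remains unbound.
4. Before heating, confirm bands near 50 and 25 kDa on a reducing gel and a size-exclusion peak matching the human antibody.

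We will express ELISA binding relative to each antibody's own unheated control, using validated secondaries, because different detection reagents can give different signals without any damage.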